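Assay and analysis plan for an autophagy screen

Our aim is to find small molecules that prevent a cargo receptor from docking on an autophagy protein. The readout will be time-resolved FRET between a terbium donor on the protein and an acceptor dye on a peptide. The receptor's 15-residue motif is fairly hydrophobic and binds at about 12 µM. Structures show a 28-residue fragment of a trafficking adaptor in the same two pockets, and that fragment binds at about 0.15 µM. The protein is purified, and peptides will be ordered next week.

Attach the acceptor to the trafficking adaptor fragment, and use the receptor motif unlabeled as the displacement control. FRET requires an occupied site. Half occupancy with the receptor motif would take about 12 µM labeled peptide, enough to raise background substantially, and the dye could make this hydrophobic motif insoluble. The adaptor should achieve the same occupancy at roughly one eightieth of that concentration.

The work will proceed in this order.

1. Synthesize the adaptor with the 28-residue boundaries already known to bind. Dye tolerance cannot be assumed, so verify that the product remains in the supernatant after centrifugation.

2. Titrate this tracer against a few nanomolar donor-labeled protein whose pockets are exposed. Use the final plates and DMSO level, subtract matched wells lacking the target protein, and fit Kd.

3. Choose concentrations for about half occupancy. Because protein is the scarce component in this format, total tracer is L = Kd × f/(1 − f) + f × P, where P is total protein and f is its occupied fraction. For a Kd of 150 nM and 4 nM protein, use 152 nM tracer.

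4. Titrate unlabeled receptor motif to roughly twenty times its expected inhibition constant, about 240 µM, checking that it stays dissolved. Require a sigmoidal decline toward background before accepting the tracer. Include a displacing dose on each screening plate.

5. Fit dose responses to the full competitive equilibrium. At half occupancy, the IC50 will be about twice the inhibition constant or more. Check the peptide affinity ranking with a label-free technique, while keeping the FRET-derived working concentrations.

6. Confirm each hit by pull-down with the cargo receptor.

The report will state that competition does not establish identical contacts, that hits may inhibit both partners, and that receptor-selective compounds could be missed.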